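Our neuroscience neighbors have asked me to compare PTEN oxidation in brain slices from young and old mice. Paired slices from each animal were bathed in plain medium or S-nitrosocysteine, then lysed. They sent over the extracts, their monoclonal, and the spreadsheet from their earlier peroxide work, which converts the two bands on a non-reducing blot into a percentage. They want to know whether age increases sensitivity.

The oxidant has changed since that spreadsheet was built. Its ratio assumes equal detection of both forms, but S-nitrosocysteine can make PTEN nearly invisible to a monoclonal, understating oxidation and perhaps concealing an age effect. For each mouse, I'll calculate percent loss as 100 × (1 − exposed/control), using only the reduced band corrected for total protein.

Brain tissue is an extrapolation, so I'll also divide each extract among vehicle, 20 mM DTT and 20 mM ascorbate of confirmed activity. A band that returns only with DTT would argue for disulfide formation and against degradation.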